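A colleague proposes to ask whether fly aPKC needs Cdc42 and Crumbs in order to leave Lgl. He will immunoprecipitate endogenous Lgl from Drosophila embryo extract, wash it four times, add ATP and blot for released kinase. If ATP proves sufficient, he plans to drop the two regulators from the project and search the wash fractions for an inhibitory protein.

ATP-only release would not justify either move. The overexpressed human complex also falls apart quickly in ATP on beads at 16 °C, but once preloaded with ADP, it needs active Cdc42 and a Crumbs3 peptide too for efficient release. What the washes remove may well be a nucleotide.

He should divide one preparation among a mock preload, a preload in 10 μM ADP with 10 mM MgCl₂, and ADP given together with ATP, matching final nucleotides in the latter two. Each gets 100 μM ATP, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs tail peptide. He should measure release after 2.5 and 15 minutes at 16 °C.

Is this bound to work in flies? No, the effect has not been established for endogenous or fly complexes. Equal suppression by simultaneous ADP would point to ordinary competition.

He should run this comparison before fractionating any washes, and adopt preloading if it alone suppresses release and the regulators bring release back.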